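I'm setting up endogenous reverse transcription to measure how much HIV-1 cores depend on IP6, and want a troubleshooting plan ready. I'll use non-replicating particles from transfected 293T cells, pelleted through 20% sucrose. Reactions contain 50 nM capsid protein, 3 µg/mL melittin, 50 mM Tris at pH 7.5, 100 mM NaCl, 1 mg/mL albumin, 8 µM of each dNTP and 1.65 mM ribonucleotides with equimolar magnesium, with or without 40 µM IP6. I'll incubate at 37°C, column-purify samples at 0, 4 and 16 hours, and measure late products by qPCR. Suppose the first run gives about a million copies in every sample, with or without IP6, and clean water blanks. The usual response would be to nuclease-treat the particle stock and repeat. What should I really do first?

The zero-hour sample is the most informative one. Late products take hours to form, so a million copies before incubation cannot reflect synthesis in the reaction. The qPCR counts any DNA carrying the amplicon, and transfection plasmid, which readily accompanies particles through sucrose, looks exactly like viral cDNA. It is the leading suspect, and a large background could conceal real IP6-dependent synthesis.

Other sources could give the same flat result. DNA made inside virions before harvest is usually scarce and mostly early product, so it fits poorly. Clean water blanks argue against primer dimers and contaminated PCR mix, but they never met the reaction reagents or columns. Contamination there remains possible, and treating the stock would not cure it. Inadequate permeabilization, low free magnesium or capsid stabilization by ribonucleotides could weaken synthesis or the IP6 effect, but none would put DNA in the starting sample, so changing the recipe now would be premature.

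The proposed remedy also needs scrutiny. Nuclease left in the stock would enter a magnesium-containing reaction in which melittin opens the envelope. If IP6 keeps capsids closed, DNA would be protected with IP6 and more exposed without it. Differential digestion could then look like differential synthesis, exaggerating the very dependence being measured. That is a risk only if active enzyme carries over, so it affects where the treatment belongs.

The first step should be to run a plasmid backbone qPCR on the existing eluates, alongside a particle-free reaction taken through a column. Backbone at levels comparable to the late amplicon, with a clean mock, would identify plasmid from the stock, whereas a positive mock would point to reagents or handling. Plasmid is very likely the answer, although the flat signal alone does not prove it. Once it is confirmed, digest the intact particles before the sucrose spin, so that most of the nuclease stays behind, and repeat with the reaction recipe unchanged.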